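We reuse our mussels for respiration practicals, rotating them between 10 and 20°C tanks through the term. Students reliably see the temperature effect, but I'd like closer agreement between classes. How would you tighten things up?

I'd standardise thermal history first. Mussels acclimate over roughly two to three weeks, so a class using recently moved animals can get a different temperature response from one using settled animals.

1. Stop rotating the stock. Hold everyone at about 15°C and test at 10 and 20°C after a fixed adjustment period, say an hour. If acclimation is the lesson, keep permanent 10 and 20°C groups instead. If you must rotate, allow the same three weeks before each class.
2. Keep feeding consistent. Digestion raises oxygen uptake, while gradual starvation lowers it over the term. Give a steady algal ration, withhold it for 24 hours before practicals and set aside any mussels that spawn.
3. Start measuring only once the valves are open. A closed mussel uses very little oxygen, so allow 15 to 20 minutes after handling and keep spares. Cut the byssal threads when collecting them, since pulling causes injury.
4. Use a narrow size range and number the shells. Measure the same animals at both temperatures, with half the class starting at each, and rest them for several days between practicals.
5. Give everyone the same measurement routine. Calibrate probes at each temperature, keep stirred chambers in water baths, exclude bubbles and run a seawater blank. Record for 20 to 30 minutes, stopping sooner if oxygen reaches about 80% saturation.
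6. Share one spreadsheet that subtracts the blank, corrects for water volume and animal size, and calculates Q10 from the measured temperatures.

To find your biggest source of disagreement, plot the old results against date and days since transfer. A trend with days since transfer suggests acclimation, a decline through term suggests lost condition, and isolated jumps suggest calibration or technique. If rates still fall despite regular feeding, bring in fresh stock for the second half of term, allowing three weeks for it to settle.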